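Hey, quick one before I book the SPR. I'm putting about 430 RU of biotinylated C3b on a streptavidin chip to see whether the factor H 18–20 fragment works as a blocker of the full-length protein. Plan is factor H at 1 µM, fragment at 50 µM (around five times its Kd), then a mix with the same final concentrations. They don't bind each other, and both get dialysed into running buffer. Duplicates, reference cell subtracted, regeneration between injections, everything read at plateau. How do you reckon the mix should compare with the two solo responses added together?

A factor H molecule arriving alone can grip C3b through both domains 1–4 and domains 19–20, giving a Kd of roughly 1 µM. It lets go within seconds, so sites turn over repeatedly during an injection. In the mix it arrives unchanged, but usually finds the C-terminal docking site occupied by fragment. Both exchange quickly, so the plateau reflects their competition at equilibrium.

With fully active C3b, rough solo responses would be 190 RU for factor H (155 kDa, half occupancy) and 43 RU for fragment (21 kDa, 83% occupancy), totalling about 230 RU. Simple competition reduces those occupancies to one seventh and five sevenths, giving about 90 RU.

Factor H could escape the block by holding on through domains 1–4 alone. That contact has a Kd of roughly 10 µM or weaker, however, so at 1 µM it restores only about 20 RU, far too little to hide the competition.

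The mix should therefore fall well below the sum, at roughly 90–120 RU against 230 RU, with all values lower if some C3b is inactive. It should also fall below factor H alone, because a light fragment replaces a heavy protein, while staying above fragment alone.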